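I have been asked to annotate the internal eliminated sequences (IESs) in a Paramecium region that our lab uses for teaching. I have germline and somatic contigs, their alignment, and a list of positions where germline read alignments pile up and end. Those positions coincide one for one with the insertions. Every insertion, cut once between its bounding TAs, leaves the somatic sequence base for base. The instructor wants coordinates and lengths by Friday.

I'll record each insertion as one IES, since a single TA-bounded deletion already explains it exactly. I would try splitting if an insertion had failed that check, or if reads marked a site with no call. That can happen when two IESs flank a few retained bases and align as one gap, so that one cut removes too much. Here no somatic bases go missing and no read site is left over. The ordinary annotation stands, and I'll send the coordinates with lengths that count one TA.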